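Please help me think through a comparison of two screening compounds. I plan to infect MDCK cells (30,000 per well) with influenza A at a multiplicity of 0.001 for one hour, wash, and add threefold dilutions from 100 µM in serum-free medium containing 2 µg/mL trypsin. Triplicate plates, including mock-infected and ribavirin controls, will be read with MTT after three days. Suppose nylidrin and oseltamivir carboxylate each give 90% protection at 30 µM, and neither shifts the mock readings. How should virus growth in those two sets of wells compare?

Your inoculum amounts to about 30 infectious units per well, infecting roughly 0.1 percent of the cells. The wash removes unbound virus, and the drugs arrive after the first entry, so both sets of wells start alike. Killing the monolayer then requires several rounds of release, trypsin activation and reinfection. Oseltamivir carboxylate holds progeny at the cell surface, while nylidrin could interrupt any step of the later rounds. The surviving cells finally convert MTT to formazan, so the number reflects their metabolism.

Could nylidrin inflate that last step? Direct dye reduction or metabolic stimulation would have to supply most of a healthy well's signal from a largely destroyed monolayer. An effect that large should raise the mock readings, and they are unchanged.

Could it instead keep infected cells alive while virus grows freely? The mock wells cannot exclude that, but nearly the whole monolayer would have to stay metabolically normal through a productive, lytic infection to day three. Delaying cell death is unlikely to achieve 90 percent protection. Restricted spread explains it much more readily.

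I would expect virus growth to be strongly reduced in both sets of wells relative to untreated infection, with most cells spared. The titres need not be identical, because MTT flattens near full protection and can conceal severalfold or larger differences in residual virus. Oseltamivir carboxylate is also probably far onto its plateau at 30 µM, so compare potency using the full dilution curves. Titrating supernatants at 24 to 48 hours would quantify the reductions and should confirm that both compounds are antiviral.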